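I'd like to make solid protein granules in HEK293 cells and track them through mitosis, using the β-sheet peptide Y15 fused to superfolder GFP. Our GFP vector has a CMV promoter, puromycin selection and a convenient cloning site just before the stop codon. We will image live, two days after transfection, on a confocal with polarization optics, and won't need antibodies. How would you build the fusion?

Your vector invites you to put a very short functional sequence at the end of a protein, with nothing beyond it. It is tempting to treat such sequences as portable parts, but moving one changes its immediate neighbours, and its activity may change too.

Here the convenient site would leave Y15 last, and with no antibodies planned you would have no reason to add an epitope. That arrangement assembles weakly with superfolder GFP, so you would have little to track and might blame the peptide itself. This is an observation with a slim evidence base, and nobody knows the mechanism.

Build start, Y15, short glycine linker, GFP, stop, using the full fifteen residues. Stay with superfolder GFP, whose slight tendency to dimerize probably links fibrils into visible granules. A strictly monomeric substitute can assemble without giving you any spots.

Check the construct against untagged GFP and a tag with a central proline substitution. After subtracting untransfected-cell background from each polarization channel, expect a working fusion to show roughly half the control anisotropy.

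If you must use the existing site, insert linker, Y15, HA, stop, which assembles about as well as the N-terminal design. Other tails may not substitute, so keep HA even though you will never stain for it.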